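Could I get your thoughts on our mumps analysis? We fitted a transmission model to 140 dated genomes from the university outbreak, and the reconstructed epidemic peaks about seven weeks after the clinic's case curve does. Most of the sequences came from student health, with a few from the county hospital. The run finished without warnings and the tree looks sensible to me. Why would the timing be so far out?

My best bet is uneven sampling. Plot sequence dates over the clinic's curve, then check these in order:

- If sequences cluster late, a model assuming constant sampling can mistake that for growth. Let sampling vary over time, or subsample in proportion to weekly cases.
- If dates disagree with clinic records, you may have sequencing or submission dates. Substitute collection dates, and check that the trajectory is anchored to the latest sample.
- If hospital samples come late, they may reflect community spread the clinic missed. Refit without them.
- If TempEst shows little temporal signal, as is common with mumps, use a published clock rate prior.

Check the peak's credible interval too, since it may cover the gap. If the mismatch persists, fit the counts and genomes jointly with EpiInf.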